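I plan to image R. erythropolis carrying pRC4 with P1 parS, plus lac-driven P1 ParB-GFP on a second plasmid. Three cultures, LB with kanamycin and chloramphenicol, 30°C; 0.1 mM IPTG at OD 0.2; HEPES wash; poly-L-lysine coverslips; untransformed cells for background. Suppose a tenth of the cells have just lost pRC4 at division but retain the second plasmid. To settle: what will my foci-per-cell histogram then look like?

A cell that loses pRC4 keeps its ParB-GFP, so the question is whether that protein still makes spots. A focus normally requires parS to nucleate many ParB molecules, whereas nonspecific DNA binding gives a diffuse glow. Aggregates or a chance chromosomal site would have to produce bright spots in a large share of plasmid-free cells to erase the zero class. That is unlikely at moderate expression, although a strain carrying only ParB-GFP would check it better than untransformed cells.

Kanamycin will not remove these cells immediately either. They inherit resistance enzyme and remain intact well beyond the division at which the plasmid was lost.

The histogram should therefore show roughly a tenth of cells at zero foci, with diffuse green fluorescence, and the remainder mostly at one to a few foci, with a declining tail. Missed foci may raise the zero bin somewhat, and completely dark cells should be scored separately as expression failures. Neighbouring or ParB-paired plasmids can merge into one spot, so the nonzero bins give a lower bound on copy number.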